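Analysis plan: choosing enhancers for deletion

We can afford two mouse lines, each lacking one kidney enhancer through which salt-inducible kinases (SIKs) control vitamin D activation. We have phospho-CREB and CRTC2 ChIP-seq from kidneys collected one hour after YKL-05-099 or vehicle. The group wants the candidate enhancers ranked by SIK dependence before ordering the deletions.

Ranking by phospho-CREB gain could spend both lines on enhancers responding to parathyroid hormone (PTH). Although YKL-05-099 acts downstream of PTH, it can raise the hormone itself and lift phospho-CREB severalfold. The unrelated inhibitor SK-124 can recruit CRTC2 without either rise. The PTH explanation is correlative and findings vary among laboratories, so we will test it before ranking.

1. We will measure serum PTH and the suppressor FGF23 from 30 minutes to 24 hours, including one and three hours.
2. We will compare both inhibitors at one hour with injected PTH at 30 minutes, piloting those times and matching vehicles.
3. At each enhancer, we will divide treated by vehicle normalized read density, inspecting raw counts for low baselines.
4. Provided SK-124 recruits CRTC2 and leaves PTH flat, we will rank on responses common to both inhibitors. Responses confined to PTH and YKL-05-099 will be marked probably indirect.

Deletions will be ordered once the leading responses prove to survive PTH receptor blockade.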